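When building a sensor around a LuxR-type activator, it is natural to give the activator a strong ribosome-binding site (RBS) to ensure full induction. For BjaR, weak translation works far better: it both lowers leak and raises induced output. This holds in E. coli XL10-Gold, with bjaR expressed from J23100 on high-copy pSB1A3 and GFP read after 4 h with isovaleryl-homoserine lactone in M9 at 37 °C. With the strong B0034 RBS and an ATG start, induction is only three- to fourfold.

The leak comes from BjaR activating its target promoter without added inducer, and making less BjaR causes both improvements. Why less activator gives more output isn't established. It may free resources for GFP synthesis, or excess BjaR may interfere with transcription more specifically.

The cost is a higher half-maximal inducer concentration (EC50), which grows as translation weakens.

1. Replace the activator's B0034 RBS with B0033, keeping the ATG start and leaving reporter translation unchanged. Expect about tenfold less leak, roughly four times the output and induction on the order of a hundredfold, with about a fourfold higher EC50. A CTG start behind B0034 behaves much the same. Both nominally cut translation to about 1%, though the actual drop in BjaR is less certain.

2. If you need to detect traces of inducer, combine B0033 with the BjaR substitution S107R. It lowers EC50 about sixfold, to below 1 nM, and leaves the rest of the response unchanged.

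3. If inducer is plentiful and low background matters most, use wild-type BjaR with B0034 and an ACG start instead. Expect about thirtyfold less leak than with B0034 and ATG, and induction of a few hundredfold, but a roughly twentyfold higher EC50. Output still beats the original but falls somewhat below that with B0033.

B0033 is also the place to start for other strongly expressed LuxR-type activators, but don't assume their output will rise too. The benefit isn't established for weak promoters, low-copy or chromosomal constructs, unstable activators or other hosts, where a stronger RBS may still be needed. Don't carry the advice over to repressors, where scarcity usually increases leak.

In a new circuit, measure fluorescence and optical density at zero, working and saturating inducer, alongside the original construct, an activator knockout and reporter-free cells. Leak above autofluorescence that survives the knockout needs a fix elsewhere, such as the reporter promoter.

When a strongly expressed activator makes your sensor leaky, weaken its translation first, and keep the weak RBS as long as the signal holds at your working inducer concentration.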